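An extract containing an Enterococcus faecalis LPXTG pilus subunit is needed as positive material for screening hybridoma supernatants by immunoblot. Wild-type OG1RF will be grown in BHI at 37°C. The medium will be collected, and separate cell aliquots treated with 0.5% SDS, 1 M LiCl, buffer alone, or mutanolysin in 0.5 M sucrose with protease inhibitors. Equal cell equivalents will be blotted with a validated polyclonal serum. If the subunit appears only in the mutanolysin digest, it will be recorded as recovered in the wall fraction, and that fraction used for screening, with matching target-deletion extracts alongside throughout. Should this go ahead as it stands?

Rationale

The extract has to supply recognisable antigen in a form that distinguishes specific hybridomas from irrelevant ones. Sortases join enterococcal pilus subunits covalently and attach the finished fibre to peptidoglycan. Resistance to SDS and lithium chloride, followed by release with mutanolysin, is therefore the expected behaviour. Any pili shed during growth would be found in the collected medium.

One consideration is what happens while the digestion proceeds. OG1RF produces gelatinase and a serine protease, which might degrade released protein. Both are secreted, however, and largely leave with the medium, while inhibitors are present and assembled pilins are fairly resistant to proteolysis. Serious loss would show on the polyclonal blot before any supernatant was spent. Protoplasts might also leak as the wall thins, but sucrose limits this, and a little cytoplasm would not impair screening. The record claims only recovery in the wall fraction, which requires no proof of purity or of the anchoring bond.

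A second consideration is the appearance of the antigen. Mutanolysin cuts glycan strands and leaves the isopeptide links between subunits intact, so the signal should be a high molecular weight ladder or smear, with perhaps little monomer. That remains a perfectly usable positive. The validated serum will establish that the material enters the gel and transfers, and antibodies restricted to folded epitopes would be missed by any denaturing screen, whatever the extract.

The last is false identification. The digest contains other wall proteins and mutanolysin itself, but these are also present in the matching deletion extract. Deleting one subunit can disturb polymerisation of its partners, yet this matters little for hybridomas raised against the chosen subunit, and does not compromise the wild-type digest as positive material.

The work should go ahead as written. If the subunit appears only after mutanolysin treatment, that fraction can be recorded as proposed and used for screening with high confidence, since the existing comparisons already cover the plausible ways of being misled.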